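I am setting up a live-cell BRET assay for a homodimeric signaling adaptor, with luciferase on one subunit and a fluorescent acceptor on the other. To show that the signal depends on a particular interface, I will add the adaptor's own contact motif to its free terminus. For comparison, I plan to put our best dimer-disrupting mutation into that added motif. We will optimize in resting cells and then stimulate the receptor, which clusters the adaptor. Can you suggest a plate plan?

Most people would use that mutation as the negative control, but a tethered mutant motif can suppress dimerization fully. It sits at high local concentration beside a wild-type surface, whereas your original mutant dimer was damaged on both sides. Low BRET from both fusions would then look misleadingly like an artifact.

Make your main control a scrambled motif. Keep the amino acid composition and flexible linker, and rearrange the contact residues out of register. Check that the linker lets the native motif reach its site in the correct orientation.

Plate tail-free, native-tail and scrambled-tail reporter pairs at matched expression and donor-to-acceptor ratios. Include all three in both resting and stimulated wells. Clustering may strengthen tail binding along with partner binding, so a control that is harmless at rest could inhibit after stimulation.

Look for reduced BRET with the native tail and tail-free values with the scramble. Should the scramble lower the signal, add a different scramble and the linker alone. This advice extrapolates from one purified enzyme, so confirm it on a pilot plate.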